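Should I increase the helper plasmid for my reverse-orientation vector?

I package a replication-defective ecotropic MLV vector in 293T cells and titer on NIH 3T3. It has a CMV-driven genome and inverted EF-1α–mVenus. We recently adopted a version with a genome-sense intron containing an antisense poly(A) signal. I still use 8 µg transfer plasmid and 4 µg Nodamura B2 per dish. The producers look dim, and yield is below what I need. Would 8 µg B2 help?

Try zero instead. B2 was useful in your old design because the mVenus transcript paired with the genome, triggering a response to double-stranded RNA. The new insert cuts that transcript short before it can do so. B2 then has little benefit to offer and can pull γ-retroviral titer down. It might interfere with packaging by binding structured genomic RNA, but nobody should treat that as settled. The evidence is slim enough that you should measure the loss yourself.

Start by making at least three pairs of preparations. Give one dish in each pair your present mix, and give the other 4 µg empty plasmid in place of B2. Hold the transfer, packaging and envelope amounts constant, and treat the B2-free version as your default.

Don't let the dim 293T cells worry you. Successful termination nearly abolishes reporter expression there, even from EF-1α. Expression returns in targets because the intron is spliced out before packaging.

Next, read 3T3 wells that are less than 20% positive and use:

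TU/mL = fraction positive × number of cells seeded ÷ supernatant added in mL.

Around one to a few million transducing units per mL is a reasonable expectation. Compare brightness with cells given your old vector, too. A match indicates efficient splicing.

If yield remains poor, inspect the construct. Splice sites on either side of the packaging signal could compete with your intron, so prefer a backbone lacking them. Verify that the insert sits 10–30 nucleotides downstream of the EF-1α start site and that the poly(A) signal is trimmed to avoid ending the genome.

Only then explore supplements, one at a time with the same paired design. With a CMV-driven genome, 10 ng/mL tumor necrosis factor is worth testing.

Should you later use VSV-G, rescue may be incomplete because intron-free progeny can transduce the producers. You could try 20 nM bafilomycin A1 for the three hours preceding the next-day medium change, but its value and B2's effect both remain unestablished for VSV-G MLV.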